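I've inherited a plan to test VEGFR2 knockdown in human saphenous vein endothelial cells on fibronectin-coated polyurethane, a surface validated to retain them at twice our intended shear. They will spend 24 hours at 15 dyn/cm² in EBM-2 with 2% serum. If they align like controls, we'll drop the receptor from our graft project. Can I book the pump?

Cells peeling off the polymer would be the obvious fear, but we're well inside its validated range.

I'm less comfortable making a broad decision from a negative obtained in one environment. A component can be dispensable under one set of conditions and necessary under another, with nothing in the first result to reveal that. Our one environment is EBM-2, so the likely error would be discarding VEGFR2 too soon.

HUVECs depleted of VEGFR2 align and elongate normally in this exact medium, although shear phosphorylates the receptor there. In M199 they do both poorly, with or without growth supplements. No mechanism is known, and one laboratory's HUVEC work can't tell me what saphenous cells on polyurethane will do, so I need to check.

Before booking, I'll add control and knockdown groups in M199 with 2% serum, matching donor, surface and shear, and move all groups into their flow media four hours ahead. I'll also try Tie-2 knockdown as a positive control, because it impairs HUVECs in both bases. I'll test for an interaction between medium and knockdown, and keep VEGFR2 in the project if either medium reveals a defect.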